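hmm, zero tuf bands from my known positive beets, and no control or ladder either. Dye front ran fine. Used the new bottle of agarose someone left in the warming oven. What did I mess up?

Most likely the gel had no stain in it. A missing ladder points to the gel or imaging, so your PCR may be perfectly fine. That bottle was probably plain agarose, or any stain in it had deteriorated in the heat. The tracking dye runs normally either way.

If you still have the gel, soak it for 20 to 30 minutes in 0.5 µg/mL ethidium bromide or 3x GelRed, or your usual stain at its post-staining strength, and image it again. With ethidium, a 15 minute rinse in water clears the background. Do this soon, because the bands diffuse and may be fuzzy by tomorrow. If the ladder appears, you have your answer and can read the samples as usual.

The other real possibility is the imager, especially if you added stain yourself. While the gel soaks, image a recent good gel or a drop of ladder mixed with dilute stain. If that is dark too, check that the lamp comes on and that the light source, filter and exposure suit your stain. If you normally put the stain in the loading dye, check that you didn't pick up a plain tube.

If the imager works and post-staining shows nothing, or the gel is already in the bin, cast a fresh 1 to 1.5% gel from powder, using the same buffer as in the tank, and add stain once it has cooled to about 60 °C. Run 5 µL of each leftover product beside a fresh aliquot of ladder, stopping with the front about two thirds of the way down. I'd leave the oven bottle alone, since you don't know its percentage or buffer either.

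Keep your PCR tubes in the fridge meanwhile, as there's no reason to reamplify yet. Only if the ladder shows up and the positive control stays blank is it time to repeat the PCR, and even then your saved first-round products may spare you half the work if it's nested.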